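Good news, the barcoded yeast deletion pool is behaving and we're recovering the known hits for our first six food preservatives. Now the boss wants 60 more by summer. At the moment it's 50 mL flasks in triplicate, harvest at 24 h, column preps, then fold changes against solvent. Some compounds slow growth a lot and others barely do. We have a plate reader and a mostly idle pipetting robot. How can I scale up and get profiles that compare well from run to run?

I'd move to 1 mL cultures in deep-well plates, dose every compound to the same mild inhibition, and harvest after a fixed number of doublings. Those last two changes matter most for comparability, because at a fixed 24 hours your cultures differ in both stress and time spent saturated.

First, run twofold dilution series on the parent strain in the plate reader, and pick doses that slow growth by about 20 percent, confirming them in the deep wells. Buffer the medium, at around pH 4.5 for weak acids, since their potency depends strongly on pH. Keep solvent constant and at or below 1 percent. If a compound barely inhibits, use its highest soluble dose and flag it.

Freeze enough single-use aliquots of one pool for the whole project. After a standard recovery, inoculate at an OD of about 0.06, aiming for at least 300 cells per strain. Grow for five doublings, have the robot dilute back, and collect after five more, freezing each culture as it reaches the target. Use breathable seals and fast shaking, and check that solvent wells stay exponential that long. If staggered harvests are awkward, group compounds by growth rate. Alternatively, 700 µL cultures in 48-well plates can grow in the reader, which gives continuous monitoring at lower throughput.

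Sixty compounds in triplicate fit on three 96-well plates. Run each replicate on a different day with shuffled positions, and include eight solvent wells and two of your known preservatives on every plate. Switch to zymolyase and magnetic bead preps on the robot, use dual-indexed PCR, and aim for one to two million reads per sample.

Score each sample against solvent from its own plate, and use the reference compounds to track drift. Strains that respond to nearly everything usually reflect general stress, so flag those when comparing profiles.

Before committing, run your original six in the new format. If you recover the flask hits on two separate days, go ahead with the rest.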